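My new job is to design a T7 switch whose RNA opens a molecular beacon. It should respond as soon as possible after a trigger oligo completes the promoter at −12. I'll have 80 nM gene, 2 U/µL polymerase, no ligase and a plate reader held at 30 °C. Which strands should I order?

Whatever I draw, the enzyme will meet a binding site with one backbone cut. Two cuts that look symmetrical on paper can have unequal effects on a protein, perhaps through its grip on the DNA, so I shouldn't just pick one.

My instinct is to keep the template whole, since that is the strand being read. But that would make the trigger part of the non-template strand, and I'd lose the speed I've been asked for. The known behaviour at −12 and 30 °C is that a non-template nick roughly doubles the response time, while a template nick stays near intact performance.

So I'll order one continuous non-template strand carrying the docking arm, promoter and transcribed region. The template strand will stop with its 3′ end at −12. The trigger will provide the missing template bases and pair with the arm, and I'll add at least 80 nM.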